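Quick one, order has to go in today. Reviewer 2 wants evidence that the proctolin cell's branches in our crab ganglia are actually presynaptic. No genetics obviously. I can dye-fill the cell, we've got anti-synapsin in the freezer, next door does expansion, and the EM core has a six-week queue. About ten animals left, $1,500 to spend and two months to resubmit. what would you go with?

I'd dye-fill, stain with anti-synapsin and use confocal, then expand two or three ganglia to show that the puncta lie inside the filled branches. The EM queue leaves too little time for analysis.

Today, order Neurobiotin, streptavidin Alexa Fluor 488 and an Alexa Fluor 568 secondary matching your primary, probably under $1,000 together. Avoid Alexa 647, which survives gelation poorly, and ask next door whether they need anchoring reagent.

Use two animals to test the antibody and expansion, six for data and two as spares. Include a no-primary control, and score single optical planes against a rotated synapsin channel for chance overlap.

Call them putative presynaptic sites. If the reviewer explicitly demands ultrastructure, join the EM queue today and request an extension.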